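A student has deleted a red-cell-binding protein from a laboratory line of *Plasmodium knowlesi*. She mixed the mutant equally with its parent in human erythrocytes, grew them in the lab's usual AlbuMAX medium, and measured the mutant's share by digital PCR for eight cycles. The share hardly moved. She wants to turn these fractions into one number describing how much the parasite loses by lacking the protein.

Suppose that in medium m the parent multiplies by W(m) per cycle and the mutant by K(m). Dilution removes both equally, so each cycle multiplies their ratio by K(m)/W(m). For mutant fraction p after t cycles,

ln[p/(1−p)] = constant − s(m)t, where s(m) = ln[W(m)/K(m)].

The medium cancels only if it changes both multiplication rates by the same factor. That need not hold when the lines invade with different sets of ligands. In *P. falciparum*, a ligand's loss can be barely detectable in AlbuMAX yet cost several times more in human serum. Her data estimate s(AlbuMAX), and no amount of replication will turn that into s(serum). She needs both slopes.

1. Split one base medium, adding 0.5% AlbuMAX II to one part and 10% non-immune, blood-group-compatible human serum to the other. Ideally, include a 50:50 blend. Keep lots constant, and match erythrocytes and handling.
2. Grow each line separately in each medium for two cycles. The equation assumes steady rates, which a recent switch can disturb.
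3. Mix synchronized rings 1:1 in replicate wells, running all media in parallel. Feed daily and dilute regularly to 1% parasitemia.
4. Sample at mixing and every cycle for seven or eight cycles, using this species' cycle length.
5. Calibrate the PCR on known DNA mixtures, and exclude fractions outside its quantifiable range.
6. Regress ln[p/(1−p)] on t for each well and negate the slope. Report s by medium, and test the cycle-by-medium interaction.

An intermediate cost in the blend supports a supplement effect. Evidence for such effects is narrow and may not transfer to her species, so she should confirm her result with another serum pool, erythrocyte donor and independent clone. Serum need not give the larger cost, and neither value establishes fitness in a host.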